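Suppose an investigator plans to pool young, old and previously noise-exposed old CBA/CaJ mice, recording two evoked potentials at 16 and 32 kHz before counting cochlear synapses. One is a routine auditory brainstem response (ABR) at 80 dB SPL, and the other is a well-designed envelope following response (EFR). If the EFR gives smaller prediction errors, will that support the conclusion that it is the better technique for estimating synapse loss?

The ABR is represented by just one stimulus level. Wave 1 sums synchronized nerve activity, so approximate its amplitude at level L as

A(L) = a(L) + b(L)N + e(L),

where N is synapse count and e is variation unrelated to it. Solving for N leaves an uncertainty of roughly SD[e(L)]/|b(L)|. Both quantities can change with level. A larger response therefore need not predict better, and the error at one level cannot characterize the whole technique.

The algebra does not identify the best level, but for broad loss in these mice, 60 dB SPL gives about half a synapse per inner hair cell less error than 80 dB. That brings the ABR roughly even with a good EFR, so the plan cannot support the intended conclusion.

To repair it, add wave 1 at 60 dB SPL, using 5 ms pips and 512 artifact-free trials. Record the EFR with 1000 Hz rectangular modulation at 70 dB SPL. Cross-validate each predictor against histology on identical folds, and judge the techniques with the 60 dB result included.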